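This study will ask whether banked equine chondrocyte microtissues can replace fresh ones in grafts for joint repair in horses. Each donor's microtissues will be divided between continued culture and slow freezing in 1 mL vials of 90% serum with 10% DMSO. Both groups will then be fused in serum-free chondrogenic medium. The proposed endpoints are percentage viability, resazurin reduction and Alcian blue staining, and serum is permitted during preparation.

Percentage viability will not decide equivalence. Human cartilage microtissues thawed directly into serum-free medium remain mostly alive, yet lose surface cells and fuse with lasting glycosaminoglycan-poor seams. If equine tissue responds similarly, direct transfer would make a handling injury look like a cost of banking.

Vials will therefore be thawed at 37 °C and washed in 10 mL of warm, DMSO-free medium containing 90% fetal bovine serum. Five-minute soaks in warm 50% and 10% serum will precede the serum-free wash. A subset will be transferred directly to check the effect in horse cells. All groups will fuse at 2% oxygen.

Dead cells will be mapped by confocal live/dead imaging against an ethanol-killed control, with surface and interior scored separately. If trapped dead cells create the seams, as seems likely, surface death should track pale joints. Resazurin will be secondary, because it cannot separate death from reduced activity.

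The primary endpoint will be joint staining on day fourteen. We will accept banking if the washed constructs match their donor's never-frozen constructs.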